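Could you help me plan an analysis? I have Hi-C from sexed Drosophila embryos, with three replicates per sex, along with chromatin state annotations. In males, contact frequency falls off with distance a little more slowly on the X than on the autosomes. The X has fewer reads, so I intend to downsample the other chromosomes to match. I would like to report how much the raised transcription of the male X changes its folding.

A quick analysis would credit the whole difference to transcription, although the male X also lacks the partner with which other fly chromosomes pair. A lone fibre appears to be more flexible, making relatively more mid- and long-range contacts even with unchanged chromatin states. Neither downsampling nor discarding inter-homolog reads reproduces that refolding, so pairing needs its own control.

1. Downsample raw cis counts to equal coverage. Balance each chromosome separately, excluding the first two diagonals.
2. With 25 kb bins, take the median signal P at each separation s. Fit log P = a + b log s where it looks linear, starting with 50–375 kb.
3. Compare the male X-minus-autosome slope difference with differences among autosomes and with the female X. Expect a slope roughly 0.1 less negative, and confirm it across replicates and normalizations.
4. Model the X as a self-avoiding, semiflexible copolymer of 10 kb beads labelled by state. Start with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density.
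5. For the paired condition, start two copies together. Tether about 100% of active, 75% of Polycomb and 50% of other beads, unless you have your own pairing estimates.
6. For the crucial unpaired condition, start the copies apart without tethers, change nothing else, and rerun the dynamics so they refold.
7. Sample a few hundred trajectories per condition, count contacts within 160 nm, and fit as above. The unpaired slope minus the paired slope estimates the pairing effect.
8. Split simulated and measured curves by state. Unpairing should shift all states similarly, whereas active chromatin decays more slowly even when paired. A shift that includes inactive chromatin is therefore consistent with lost pairing.

Both causes probably contribute. Report their shares as approximate, because the pairing prediction rests on one whole-chromosome model and the flexibility is inferred.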